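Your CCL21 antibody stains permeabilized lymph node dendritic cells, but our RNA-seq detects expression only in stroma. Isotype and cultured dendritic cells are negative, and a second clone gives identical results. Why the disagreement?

Both results are probably right: stromal cells make the CCL21, and dendritic cells pick it up. Migratory dendritic cells bind it through CCR7 and surface glycans, and can internalize it without expressing the gene. Staining after permeabilization detects both surface and internal protein, and an isotype cannot reveal capture because the staining is specific. Two concordant clones argue against cross-reactivity, and your cultured cells have presumably never met a stromal source.

The main alternative is that they acquire it during preparation, when digestion releases matrix-bound chemokine. Less likely, stromal fragments are stuck to them. Strict singlet gating and excluding CD31-positive and podoplanin-bright events will help, although some activated dendritic cells express podoplanin themselves.

I would first compare surface staining on ice with staining after permeabilization, separating migratory cells (MHC II high and CD11c intermediate in resting mouse nodes) from resident cells. Match antibody concentration and settings, and give each aliquot its own background control. The comparison is approximate because fixation alters staining. Enrichment in the CCR7-positive migratory population supports capture, and a signal that requires permeabilization suggests internalization. In the same experiment, add dye-labelled, matured cultured dendritic cells to a node before digestion. If they turn positive, pickup is happening in the tube, so use a shorter digest in a larger volume, or cold mechanical dissociation.

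To test uptake directly, give matured cultured cells around 100 to 500 ng/ml recombinant CCL21 for 30 to 60 minutes at 37°C, with a parallel sample on ice to show surface binding alone. CCR7-deficient cells, if available, will test receptor dependence. Stain for CCR7 in a separate tube too, since bound ligand and internalization can reduce its detection.

If doubt remains, combine RNA in situ hybridization with antibody staining on sections, which avoids digestion altogether. I would expect transcript in T zone fibroblasts and endothelium, with only protein in dendritic cells. You could also sort the positive cells for qPCR, including Pdgfra and Pecam1 to reveal contamination. Unless you find transcript there, describe the signal as dendritic cell-associated CCL21 and trust the RNA-seq for its source.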